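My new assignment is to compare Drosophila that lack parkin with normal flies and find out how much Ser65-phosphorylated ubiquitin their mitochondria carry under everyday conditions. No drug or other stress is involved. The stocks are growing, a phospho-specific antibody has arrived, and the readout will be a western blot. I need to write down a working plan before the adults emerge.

I should lyse the intact flies in detergent and blot that extract, discarding nothing until the membranes are solubilised. Concentrating mitochondria first is tempting for a scarce modification, but it pushes this comparison towards a false negative. The organelles bearing the mark are mainly disrupted, oversized ones in muscle, and the usual 10,000 × g fraction largely misses their signal. Perhaps they leave in the clearing spin, or perhaps they fragment and stay suspended. The explanation remains open.

For material, I want 5–20 males per sample, matched at 2–3 days because older flies have more signal. The buffer is RIPA: 50 mM Tris at pH 7.4 and 150 mM NaCl, with 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus inhibitors of proteases and phosphatases.

Working cold, I combine the flies with 180 µL of buffer and 1.4 mm ceramic beads. They get three rounds of beating, 10 seconds each, with chilling between rounds and a 10-minute rest on ice afterwards. A 5-minute spin at 21,000 × g lets me take off 90 µL, and respinning that for 10 minutes gives my final 50 µL. I run 30 µg in LDS sample buffer and express the lane signal relative to total-protein staining.

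The antibody may bind other things, so I will trust only signal that is missing from Pink1 nulls or removed by USP2. Three days of 5 mM paraquat in wild types will supply a positive lane. I expect plenty of signal in the mutant and hardly any in young controls, although that will not prove they have none.

Should anyone request fractions, I will compare all pellets and supernatants, waste included, with total lysate from each genotype. Enrichment is acceptable only if it retains the contrast. ATP5A cannot settle the matter, as the mitochondria I care about have lost much of it.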